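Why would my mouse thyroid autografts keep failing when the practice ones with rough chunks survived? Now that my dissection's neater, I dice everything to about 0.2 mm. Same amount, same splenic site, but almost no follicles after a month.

You're probably dicing too finely. Mouse follicles are often 50 to 100 µm across, so a 0.2 mm piece is only a few follicles wide and many get cut open. Your rough chunks had a protected core, and the spleen restores blood supply in about two days, so cutting damage probably matters more than central hypoxia. In order, I'd consider these causes:

1. The tissue is damaged during preparation. Extra cutting also means more crushing and drying. Go back to pieces of about 0.7 mm, cut with a fresh blade in cold buffered saline or medium, and implant promptly. They'll squeeze through a 20G needle despite its slightly narrower bore. Larger pieces risk bleeding, and if these cause it, use 0.5 mm through a 23G.
2. The pieces aren't staying in the spleen. Fine fragments stick in the hub, leak from the track or wash towards the liver. Load only the needle tip, use minimal fluid, wait 30 seconds before withdrawing, and cover the hole with gelatin sponge.
3. You're missing the survivors. Tiny scattered grafts easily fall between levels, so section a failed spleen every 50 to 100 µm and stain doubtful clusters for thyroglobulin.

For a quick check, dice some tissue as usual, eject it into a dish, and flush the device separately. Broken follicles under the microscope indicate damage, while tissue in the flush indicates delivery loss.

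The effect of size varies between labs, so confirm it by comparing equal amounts of chunks and fine dice in three or four mice each on the same day. Remove the same amount of thyroid, because remnants reduce the TSH that drives graft growth. If chunks now fail too, try the kidney capsule to separate tissue quality from splenic delivery.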